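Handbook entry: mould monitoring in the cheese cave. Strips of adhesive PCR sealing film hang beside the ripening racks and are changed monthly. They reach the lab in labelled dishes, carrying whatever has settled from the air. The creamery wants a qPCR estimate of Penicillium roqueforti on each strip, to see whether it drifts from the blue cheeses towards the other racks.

qPCR counts only spores that reach lysis, and these are stuck to glue.

1. Extract the film itself. Soaking it in acetone or ethanol and extracting the dried residue can lose all signal.
2. Use an adhesive that survives beating, such as Microseal 'B', because shedding glue can ruin recovery.
3. Fold a 3 × 1 cm piece loosely, so beads reach the spores. Bead-beat it in 800 µL of PowerSoil Pro lysis buffer, then purify.
4. Compare spiked film with directly pipetted spores. Expect similar yields, but confirm this, since evidence covers few species.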